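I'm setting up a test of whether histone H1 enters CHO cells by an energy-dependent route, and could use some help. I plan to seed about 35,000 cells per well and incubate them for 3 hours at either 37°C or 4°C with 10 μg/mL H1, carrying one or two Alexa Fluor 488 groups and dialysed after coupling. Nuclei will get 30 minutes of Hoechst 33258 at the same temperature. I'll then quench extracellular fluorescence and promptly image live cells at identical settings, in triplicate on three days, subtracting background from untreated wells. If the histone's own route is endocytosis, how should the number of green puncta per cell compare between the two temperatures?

I start from what H1 does at a cell surface. It is strongly cationic, so it should bind proteoglycans at either temperature. At 37°C, three hours is ample for bound protein to collect in endosomes and lysosomes, where Alexa 488 stays bright despite the acidity. At 4°C, vesicle formation essentially stops, leaving the histone outside and accessible to the quencher.

Could the dye itself be provoking the vesicles? One or two small, hydrophilic, negatively charged groups would have to dominate a protein of about 21 kDa with a net charge of roughly +50. They should slightly weaken its surface binding, if anything, and they have no known tendency to induce endocytosis. The dye concentration is only about 0.5 to 1 μM, dialysis removes the free form, and CHO cells endocytose constitutively anyway. I don't see that changing the comparison.

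I also consider whether the cold cells could catch up during handling, since their surfaces will be loaded with H1 and uptake resumes within minutes of warming. The Hoechst step stays cold and imaging is prompt, so any such uptake should be small beside three and a half hours at 37°C. Using chilled quencher will keep it that way. A few incompletely quenched surface clumps might also score as puncta, but they should sit at the cell outline.

So if the route is endocytosis, I expect many green cytoplasmic puncta per cell at 37°C, roughly tens and often near the nucleus, and few or none at 4°C, close to the untreated background. That result would support energy-dependent uptake, although it would not identify which endocytic pathway is used.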